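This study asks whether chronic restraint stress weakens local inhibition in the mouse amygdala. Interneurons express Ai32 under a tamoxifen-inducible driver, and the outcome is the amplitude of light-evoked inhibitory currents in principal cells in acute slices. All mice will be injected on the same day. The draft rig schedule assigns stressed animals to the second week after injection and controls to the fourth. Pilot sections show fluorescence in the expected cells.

Record both groups at the same interval after tamoxifen, no earlier than three weeks. Photocurrent builds over weeks, so the draft schedule could leave the stressed group's interneurons fluorescent but below threshold, mimicking weakened inhibition. Injections will be staggered accordingly.

The three-week minimum rests on one spinal line and may not transfer to the amygdala. We will therefore fix the final interval by plotting pilot peak photocurrents (−70 mV, 500 ms illumination) against days since induction.

Before analysing synaptic currents, we will report each group's interneuron spike probability and jitter from rest at 0.1, 2 and 10 Hz, using the experimental illumination. Rates that either group cannot follow will be dropped.

The primary outcome will be mean amplitude across ten 5 ms flashes at 0.1 Hz, compared between groups with the mouse as the experimental unit. Direct input will be identified by brief, stable latency and checked with tetrodotoxin plus 4-aminopyridine. Smaller or absent currents will count as weakened inhibition only if interneurons fire reliably in both groups.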